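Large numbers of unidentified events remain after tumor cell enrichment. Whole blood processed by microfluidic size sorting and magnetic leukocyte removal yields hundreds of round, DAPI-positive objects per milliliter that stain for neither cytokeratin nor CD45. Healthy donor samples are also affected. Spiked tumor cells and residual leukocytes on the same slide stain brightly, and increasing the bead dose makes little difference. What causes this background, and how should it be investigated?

My best bet is bare nuclei. They are large enough to sort with cells but lack the membrane and cytoplasm that beads and stains recognize. Check these in order:

- Bare nuclei are lineage-negative, lack a cytoplasmic rim in phase contrast and bind fluorescent concanavalin A. It also binds cell surfaces, so titrate on unfixed cells and isolated nuclei. Lamin B staining adds support.
- CD45-dim granulocytes have lobed nuclei and stain for CD66b. Add CD66b beads.
- Erythroblasts stain for CD235a, which you can add to your exclusion channel.

To see whether processing creates the nuclei, sample one healthy donor's blood before and after each step, staining unfixed with Hoechst, calcein AM and propidium iodide. A rise in rimless, calcein-negative, propidium-positive objects locates any damage. Then try fresher blood, lower flow and gentler spins. If they appear only on slides, let cells settle onto coated glass instead of spinning. If intact cells remain unexplained, try CD41 (continuous on megakaryocytes) and CD146.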